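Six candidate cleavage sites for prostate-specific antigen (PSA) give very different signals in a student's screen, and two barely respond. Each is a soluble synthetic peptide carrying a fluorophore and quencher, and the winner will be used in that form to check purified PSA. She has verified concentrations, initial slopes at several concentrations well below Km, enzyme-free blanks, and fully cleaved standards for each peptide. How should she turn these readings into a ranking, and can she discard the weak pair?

A hasty ranking can mistake a poor scaffold for a poor site. That happens in secreted trypsin-family zymogens lacking trypsinogen's acidic propeptide, where equal protein masses may contain unequal amounts of activatable enzyme. These candidates, however, are synthetic peptides. No zymogen has to be expressed or activated, so ordinary kinetics applies.

Each cut separates one fluorophore from its quencher. Let c be the fluorescence gain per unit concentration cleaved, obtained from that peptide's fully cleaved standard. Within the detector's linear range, the cleavage rate is

v = (sample slope − blank slope) / c.

For PSA concentration E and peptide concentration S, the Michaelis-Menten equation gives

v = kcat × E × S / (Km + S).

Because S is well below Km, this reduces to

v ≈ (kcat/Km) × E × S.

She should therefore plot v against S, divide the fitted slope by E, and rank the resulting kcat/Km values. If the weak pair remains at the bottom after calibration, she can discard both and proceed with the best peptide.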